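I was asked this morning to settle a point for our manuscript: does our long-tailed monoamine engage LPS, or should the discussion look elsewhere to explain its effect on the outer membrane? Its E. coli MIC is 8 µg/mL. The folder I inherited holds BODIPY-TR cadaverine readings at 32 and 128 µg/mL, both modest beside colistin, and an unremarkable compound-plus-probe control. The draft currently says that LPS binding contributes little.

I should repeat the assay at 1, 2, 4 and 8 µg/mL before keeping that sentence. Amines like ours can displace plenty of probe below the MIC, then lose signal from around twice it, probably through quenching in mixed micelles with LPS. Both inherited readings could be falsely low, and a control without LPS could miss that. The turning point is poorly established, so I'll add 16 and 32 µg/mL under identical conditions to look for it. I'll report any decline, but judge binding only where fluorescence is still climbing.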